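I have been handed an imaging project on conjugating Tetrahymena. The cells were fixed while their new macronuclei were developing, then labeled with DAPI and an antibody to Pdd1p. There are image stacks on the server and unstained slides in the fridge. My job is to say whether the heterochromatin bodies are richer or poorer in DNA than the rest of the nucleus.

My instinct is to measure DAPI, but that would suggest depletion where DNA is probably concentrated. These bodies stain weakly with DAPI and intensely with anti-DNA antibody. Nobody knows why, so I cannot assume another dye would do better. I'll stain the spare slides with an antibody against double-stranded DNA, outline bodies by Pdd1p, and report background-subtracted body-to-nucleoplasm ratios for both DNA labels. The evidence is qualitative, so I'll claim only relative staining, check DNase sensitivity, and seek support from in situ hybridization for an eliminated repeat.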